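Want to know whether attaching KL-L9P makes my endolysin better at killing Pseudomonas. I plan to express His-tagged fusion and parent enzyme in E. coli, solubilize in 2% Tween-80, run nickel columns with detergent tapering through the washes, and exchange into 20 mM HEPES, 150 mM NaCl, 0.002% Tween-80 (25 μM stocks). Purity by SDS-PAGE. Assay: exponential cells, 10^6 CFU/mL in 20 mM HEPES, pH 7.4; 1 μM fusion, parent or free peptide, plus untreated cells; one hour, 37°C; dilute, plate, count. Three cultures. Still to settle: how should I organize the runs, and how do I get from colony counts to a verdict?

Tween-80 follows the proteins into the assay, so could it affect killing? The 25-fold dilution leaves 0.00008%, roughly twenty times below its critical micelle concentration. Pseudomonas tolerates far more, even allowing for tenfold extra carryover, and the parent enzyme brings the same buffer. It won't decide the comparison.

Run the three cultures on separate days, splitting each among all four treatments, with equal volumes of storage buffer throughout. Stagger additions so every tube gets 60 minutes. Plate 100 μL in duplicate from undiluted through 10^-4, and count plates with about 30–300 colonies. Record empty undiluted plates as below 10 CFU/mL.

For each culture, average the duplicates and calculate log kill as log10(untreated/treated). Subtract the parent's log kill from the fusion's, and report the three paired differences with their mean and 95% confidence interval. An interval above zero means the fusion kills better, and a gain of one log or more is substantial. If it also exceeds the parent and peptide log kills added together, the gain is greater than their independent actions predict.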